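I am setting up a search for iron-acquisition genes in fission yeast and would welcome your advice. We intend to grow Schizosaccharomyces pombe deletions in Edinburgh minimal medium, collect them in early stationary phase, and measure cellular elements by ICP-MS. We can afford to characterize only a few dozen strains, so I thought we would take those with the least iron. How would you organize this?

A yeast with broken iron uptake can still contain normal amounts of iron. In laboratory budding yeast taken post-diauxically from nutrient-sufficient synthetic medium, such mutants can instead gain molybdenum, sometimes doubling it. That response isn't established for your species, so begin with known mutants.

Compare fio1Δ, fip1Δ, a copper-import mutant and iron-limited wild type with well-fed, respiring wild type. Use your planned medium, harvest and washes, with four cultures each and enough molybdate for reliable readings. Measure Mo, Fe and Cu per unit biomass, allowing that Fe or Cu may drop.

In the full screen, correct for plate and take strains below the median in Fe or Cu at a false discovery rate of 0.05. Confirm them by considering chelator sensitivity, iron-starvation gene expression, metal rescue and respiration with and without added iron or copper together, as mitochondrial faults can look similar.

If Mo stays flat in the controls, keep to that plan. If it rises, give high-Mo strains follow-up places too, including those with normal iron.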